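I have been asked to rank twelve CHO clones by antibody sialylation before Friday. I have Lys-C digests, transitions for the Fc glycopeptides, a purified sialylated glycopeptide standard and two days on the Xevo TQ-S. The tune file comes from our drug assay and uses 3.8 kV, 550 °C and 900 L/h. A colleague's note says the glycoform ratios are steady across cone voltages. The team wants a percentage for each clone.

That note reassures me less than it should at first glance. If sialic acid comes off during spraying and drying, the ratios could be equally wrong at every cone setting, and I would understate sialylation throughout. The inherited heat and gas are my main suspects, with capillary voltage third.

I need a number for the damage. I will inject the standard and record its intact area, P, alongside the coeluting area for loss of one sialic acid, D. My readout is F = D/(D + P).

Because the three settings may interact, I will cross 350 and 450 °C, 300 and 500 L/h, and 2.5 and 3.5 kV, repeating the midpoint several times. Fitting F and P will show me where breakage is lowest while the signal is still usable. Cone and offset get a short screen, after which I can set them for intensity if F stays put.

I cannot assume the size of the bias, since support for this behavior is narrow. Once I have measured and minimized it, I will correct the remaining response differences against released-glycan HILIC and check the correction on clones I held back.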